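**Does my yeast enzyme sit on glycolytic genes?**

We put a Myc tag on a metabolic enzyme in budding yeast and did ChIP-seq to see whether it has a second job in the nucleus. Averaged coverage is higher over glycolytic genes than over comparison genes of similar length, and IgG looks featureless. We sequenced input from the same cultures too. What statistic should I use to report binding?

**Best answer**

Reporting binding now could credit your enzyme with a signal that appears without it. Chromatin recovery alone can make a two- to threefold bump, which mappability correction won't remove and sparse IgG or comparison genes may never show.

Start by plotting identically processed input over both gene sets. In each bin, sum the reads and calculate R = (glycolytic ChIP/glycolytic input)/(comparison ChIP/comparison input). Put those four counts into Fisher's exact test, and calibrate the cutoff by shuffling gene labels while keeping each gene's ChIP and input together. If R is about one, you have no detectable enrichment beyond input.

If it is higher, look for a trough in input that could explain it. Then do the experiment that matters most for your genes: repeat the ChIP with the same Myc antibody in an untagged strain grown identically. Highly transcribed yeast genes can exceed input even in mock ChIP, and such artifacts vary between experiments. Claim binding only if the enrichment vanishes without the tag or an independent assay confirms it.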